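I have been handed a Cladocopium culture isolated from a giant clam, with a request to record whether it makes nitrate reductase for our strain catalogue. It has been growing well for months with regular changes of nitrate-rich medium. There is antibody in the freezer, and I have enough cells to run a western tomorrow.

Tomorrow's blot could get this strain wrongly catalogued as negative. Symbiodiniaceae can thrive on constant nitrate while showing no band, so I need to catch the enzyme accumulating after starvation.

I'll remove nitrogen for four days, keep a baseline sample, then add 500 μM nitrate under light, leaving out ammonium. I'll extract immediately at three and six hours and run positive controls alongside. Those timings come from other genera, so I'll adjust them, seeking a low baseline and a consistent increase. Until then, the catalogue entry stays undetermined.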